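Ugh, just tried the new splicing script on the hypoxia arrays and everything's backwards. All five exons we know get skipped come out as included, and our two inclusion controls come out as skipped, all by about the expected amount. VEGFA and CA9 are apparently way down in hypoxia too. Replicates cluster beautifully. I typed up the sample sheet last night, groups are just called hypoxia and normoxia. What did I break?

You have almost certainly flipped the comparison, and the data are fine. My bet is that the script takes the groups alphabetically, as R does by default. Hypoxia sorts before normoxia and becomes the reference, so you get normoxia minus hypoxia. That reverses both expression and splicing while preserving their sizes. The other real possibility is that the labels got swapped in last night's sheet, or were attached to the arrays in the wrong order. Clustering would look just as good either way.

To tell them apart, plot the normalized CA9 and VEGFA intensities for each array, before any model fitting, with the CEL filename and assigned group beside each value. If the arrays labeled hypoxia are high, the labels are right and the contrast is backwards. If they are low, the labels are wrong.

For the contrast, assuming R, set group <- factor(group, levels = c("normoxia", "hypoxia")) before building the design. Better still, in limma use a design of ~ 0 + group with makeContrasts(grouphypoxia - groupnormoxia, levels = design), so the direction is written out. If the script calculates differences by hand, check the order of subtraction there.

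For the labels, compare the sheet with your notebook and the array submission records, and make sure the script matches samples by filename rather than row position. If the sheet and matching are both right but CA9 is still high in the normoxia files, suspect a swap at the bench or facility. Confirm that with CA9 qPCR on leftover RNA before relabeling anything.

Then rerun the whole script rather than flipping signs in the output, and regenerate any up and down lists or enrichment results. A pure reversal leaves the two-sided p-values unchanged, while VEGFA, CA9 and all seven control exons should now point the right way. Add a line that stops the script unless the CA9 log fold change is positive, and this will be caught automatically next time.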